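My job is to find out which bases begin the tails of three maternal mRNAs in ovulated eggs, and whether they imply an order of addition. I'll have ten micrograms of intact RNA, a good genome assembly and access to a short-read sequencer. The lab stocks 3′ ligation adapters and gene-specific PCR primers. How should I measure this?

Degradation would be most people's first concern, but this RNA will be intact. More troubling is that the convenient route rests everything on one assay. Observations that share a distortion agree beautifully, so their consistency overstates what I know. I remember that two standard scores rank transcriptome assemblies almost oppositely, so choosing a score nearly chooses the winner.

Choosing a library could likewise choose my mechanism. Ligation-PCR amplicons can make uridine look as common as adenosine at the first tail base, though other methods see little there. The reason is unknown, and I might wrongly conclude that uridine goes on first.

Since rereading those data couldn't exclude bias, I'll split the RNA now between amplicons and ribodepleted RNA-seq. I want a few dozen RNA-seq reads across each genome-checked junction. I'll compare the occurrence, frequency and position of non-A bases per transcript. Anything seen only in amplicons will be labelled possibly technical, with no mechanism attached.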